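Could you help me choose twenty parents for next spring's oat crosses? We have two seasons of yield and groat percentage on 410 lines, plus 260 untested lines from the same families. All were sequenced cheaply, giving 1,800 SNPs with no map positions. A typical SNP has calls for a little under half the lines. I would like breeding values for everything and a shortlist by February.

Shallow sequencing samples different sites in each line, leaving scattered gaps. Filling this many with marker means pulls lines toward the average and can blur your shortlist, so settle the filling first.

Retain SNPs up to about 70% missing and impute all 670 lines together, without phenotypes. Starting from means, visit SNPs from least to most missing, fit a 100-tree random forest regression to each one's observed calls using the others, and update its gaps without rounding. After each pass, calculate sum((new − old)²)/sum(new²). At its first rise, keep the preceding matrix. Allow ten passes at most.

Hidden calls may be recovered with a median R² near zero. Do not abandon the forest for that reason, because its advantage for prediction tends to be greatest where data are sparsest and recovery looks worst.

Instead, run GBLUP on forest-filled and mean-filled matrices using identical, repeated folds. Compare predictive correlations for each trait, including within families, since a gain is not guaranteed. Refit each trait's winner on all 410 tested lines and choose parents from those breeding values.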